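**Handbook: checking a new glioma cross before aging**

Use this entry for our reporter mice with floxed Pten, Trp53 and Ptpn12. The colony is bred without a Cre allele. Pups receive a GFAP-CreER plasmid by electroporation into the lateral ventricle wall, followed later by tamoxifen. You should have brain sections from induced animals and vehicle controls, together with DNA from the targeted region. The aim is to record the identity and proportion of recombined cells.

1. Use the standard GFAP, SOX2 and OLIG2 panel, because Cre is confined to the electroporated brain cells and their progeny. An inherited GFAP-CreER transgene would also require searching CD31-stained skin vessels, since rare recombined endothelial cells can produce angiosarcoma with these three deletions. Our animals have no Cre in their skin, so that search is unnecessary.
2. Count reporter overlap with each marker across several mice, because electroporation varies. Score vehicle controls to measure leakiness.
3. Confirm the deleted alleles by PCR, since fluorescence only reports its own locus, then begin aging as usual.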